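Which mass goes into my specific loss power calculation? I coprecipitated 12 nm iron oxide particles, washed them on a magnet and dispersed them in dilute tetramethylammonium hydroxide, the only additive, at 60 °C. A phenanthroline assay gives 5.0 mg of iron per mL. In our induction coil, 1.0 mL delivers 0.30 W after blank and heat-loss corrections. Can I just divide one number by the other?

Your stabilizer is a base, and the particles never met citric acid. Assayed iron becomes misleading when warm, concentrated citric acid etches the cores into dissolved complexes and tiny fragments, which register as iron but barely heat. Such fluids need their magnetic mass measured by magnetometry. Your alkaline treatment does not cause that etching, so essentially all the iron should still be in the particles.

So yes, divide: 0.30 W/0.0050 g = 60 W per gram of iron. Quote the field amplitude and frequency with it.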